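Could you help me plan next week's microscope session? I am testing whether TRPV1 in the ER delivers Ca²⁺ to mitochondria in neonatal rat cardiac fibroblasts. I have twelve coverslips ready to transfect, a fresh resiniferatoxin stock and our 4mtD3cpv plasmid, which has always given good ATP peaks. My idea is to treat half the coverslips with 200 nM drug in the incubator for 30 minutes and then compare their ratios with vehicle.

Get mito-R-GECO1 and transfect with that, 48 hours ahead. A gentle ER leak may nudge matrix Ca²⁺ too little to register on 4mtD3cpv, however good your ATP peaks are. The red probe binds Ca²⁺ roughly four times more tightly and is better suited to changes near rest.

Add the drug on the microscope. Your incubation would skip the early rise and sample the decline that can replace it by 30 minutes.

Use the first coverslips to titrate up to 10 µM, ideally with an ER sensor, because 200 nM may release very little. For the rest, image every 5 seconds at room temperature in Ca²⁺-free buffer with 1 mM EGTA. Record a baseline, several minutes of drug or vehicle, and finally 1 µM ionomycin. Express each cell's background-corrected change as a fraction of its baseline, and count responders.

Book a second session for matrix pH measurements and 10 µM 5′-iodoresiniferatoxin, both alone and before agonist. This approach is not well established across cell types, and alkalinization or off-target effects could imitate your signal.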